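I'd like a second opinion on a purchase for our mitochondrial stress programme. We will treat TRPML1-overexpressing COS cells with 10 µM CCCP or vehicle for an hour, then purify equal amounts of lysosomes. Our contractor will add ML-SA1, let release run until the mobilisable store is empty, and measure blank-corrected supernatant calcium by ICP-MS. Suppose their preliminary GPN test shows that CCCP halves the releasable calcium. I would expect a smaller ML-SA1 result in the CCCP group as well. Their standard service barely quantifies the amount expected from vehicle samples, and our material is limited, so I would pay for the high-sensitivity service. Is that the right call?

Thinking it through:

The purchase depends on whether a halved GPN response really predicts less calcium in the supernatant after ML-SA1. My first doubt is that CCCP generates reactive oxygen species, which can activate TRPML1, so treated lysosomes might respond more strongly to the agonist. That could reverse the result for an initial rate or a brief peak. Here, though, release continues until the mobilisable store is empty, so a more active channel should mainly reach the endpoint sooner. Activation during treatment would, if anything, drain the store beforehand.

Next I consider whether the two agents reach the same pool. GPN is an imperfect probe, particularly in intact cells, where pH changes and calcium from the endoplasmic reticulum can contribute. I therefore wouldn't expect exactly half. Still, CCCP is a protonophore that can also dissipate the lysosomal pH gradient, making a smaller store plausible, and overexpressed TRPML1 should give ML-SA1 access to much of it.

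Could a change in lysosome number offset the loss? Equal amounts are being compared, and an hour allows little biogenesis. Leakage during purification could shrink both signals, which would strengthen the case for sensitivity. ICP-MS measures total calcium, so the pH and affinity problems of fluorescent indicators don't apply, and blank correction addresses reagent calcium.

That leaves the arithmetic. If vehicle samples are barely quantifiable, anything near half that amount will probably fall below the standard service's limit, and scarce material rules out simply loading more. Even if the groups turned out similar, measurements at that limit would be too imprecise to show it convincingly.

I think a smaller CCCP result is the reasonable expectation, and I am fairly confident that paying for the high-sensitivity service is the right call. I would go ahead.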